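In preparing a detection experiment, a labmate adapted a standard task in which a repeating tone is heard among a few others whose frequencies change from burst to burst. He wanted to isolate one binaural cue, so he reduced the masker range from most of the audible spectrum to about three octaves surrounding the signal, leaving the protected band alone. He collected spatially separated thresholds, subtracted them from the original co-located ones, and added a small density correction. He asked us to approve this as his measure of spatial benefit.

We asked for a new baseline. His correction, 10 log10(old width / new width), with widths in octaves excluding the protected band, amounts to a few decibels. The co-located threshold may really have climbed about 20 dB, because the signal stops standing out when all its competitors are nearby. His subtraction could therefore hide a large benefit or turn it negative.

He should interleave both ranges in the same listeners and take co-located minus separated thresholds within each. A condition with matched tones per octave will help distinguish bandwidth from density. To estimate the new baseline, he can place the tones within a third of an octave of the signal, preserving count, level and timing, since masking may well reach that strength. This also checks the 20-dB allowance for his staircases, which is only loosely established.

Finally, he should plot everyone relative to quiet. People who were barely masked originally can worsen most, pulling the group together, and their small broadband release may simply be a floor effect.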